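## The protein recipe limits RNA yield

APEX2 RNA labeling often borrows the protein-labeling recipe of 0.5 mM biotin-phenol and 1 minute of peroxide. In cultured human cells, at the mitochondrial matrix and ER membrane, that concentration limits yield. Raising biotin-aniline to 5 mM recovers more RNA without a substantial rise in off-target recovery. Biotin-phenol at 5 mM also raises yield, but substantially increases off-target RNA.

Concentrated biotin-aniline alone barely affects viability, although the complete labeling reaction reduces it. Shortening the peroxide pulse to 10 seconds changes yield little and maintains specificity.

## Labeling and capture

1. Incubate roughly 90% confluent cells expressing the targeted enzyme with 5 mM biotin-aniline for 30 minutes at 37°C.
2. Add 1 mM hydrogen peroxide for 10 seconds. Quench three times with 10 mM sodium ascorbate, 10 mM sodium azide and 5 mM Trolox.
3. Extract immediately with TRIzol, treat with DNase I (37°C, 30 minutes) and purify.
4. Bind to blocked streptavidin beads (10 µL per 50 µg RNA) for 40–50 minutes. Wash with 1 M NaCl buffer, 4 M urea/0.1% SDS, then PBS.
5. Elute in 95% formamide, 10 mM EDTA and 1.5 mM biotin (50°C, then 90°C, 5 minutes each), and repurify.

## Why the probes might differ

APEX2 converts probes into short-lived radicals that tag nearby molecules. One possible explanation is that biotin-aniline radicals are quenched before diffusing far. Alternatively, biotin-phenol may simply generate more radicals, in which case an intermediate dose of it might also work. Using 5 mM biotin-aniline works under either explanation.

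## Checking another system

If your system differs, compare 0.5 and 5 mM biotin-aniline with your current condition and a no-peroxide control, using RT-qPCR for known local RNAs and a distant one, such as nuclear XIST for an ER enzyme. Keep 5 mM if recovery rises and the target-to-off-target ratio holds, try an intermediate dose if the ratio falls, and keep your current condition if nothing is gained.

## Scope and default

The dose and pulse effects are established in HEK293T cells with L242F APEX2. Ordinary APEX2 also recovers more mitochondrial RNA with 5 mM biotin-aniline than with 0.5 mM biotin-phenol. Use L242F in new constructs for roughly 1.5–2 times the recovery. In other cell types or compartments, start with these conditions.

The gain is in RNA recovered: ER sequencing coverage and specificity do not improve over ordinary APEX2 with 0.5 mM biotin-phenol, which remains valid there.

To recover more RNA, default to 5 mM biotin-aniline and a 10-second peroxide pulse.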